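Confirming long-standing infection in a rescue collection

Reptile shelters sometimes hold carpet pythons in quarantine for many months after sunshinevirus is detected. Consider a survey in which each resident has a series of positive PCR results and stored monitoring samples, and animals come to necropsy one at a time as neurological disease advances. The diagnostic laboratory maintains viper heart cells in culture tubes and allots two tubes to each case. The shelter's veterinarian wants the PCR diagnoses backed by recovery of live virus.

Lesions are a poor guide to specimen choice in these cases, because the chronically affected brain seldom yields virus. Instead, compare each animal's serial oral-cloacal swabs by qPCR and select the strongest, however early its date. Vortex, clarify and filter the fluid (0.45 µm), and inoculate the first tube using medium with antibacterial and antifungal agents. The second tube receives a clarified homogenate of pooled liver and kidney. Reserve brain for histology. As the supporting evidence is sparse, check negative cases with another strong swab.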